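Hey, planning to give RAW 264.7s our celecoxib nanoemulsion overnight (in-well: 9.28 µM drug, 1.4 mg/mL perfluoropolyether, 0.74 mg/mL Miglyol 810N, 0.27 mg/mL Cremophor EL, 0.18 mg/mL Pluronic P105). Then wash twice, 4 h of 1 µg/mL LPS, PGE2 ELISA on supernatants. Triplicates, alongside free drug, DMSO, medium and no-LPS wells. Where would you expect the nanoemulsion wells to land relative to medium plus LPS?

The first thing I wonder is whether enough celecoxib survives the washes, since most COX-2 appears only after LPS is added. Macrophages readily engulf nanoemulsion droplets overnight, though, and rinsing won't remove internalised ones. Celecoxib is also lipophilic, so it lingers in oil and membranes while remaining able to reach the enzyme. As a rough estimate, retaining just 1% of the dose would give about 90 nM even if spread through the same volume of fresh medium. That is around its cellular inhibitory range, and the concentration within cells would be much higher. Serum binding will draw some away, but washout would have to be nearly complete to erase the effect over four hours.

Could the carrier itself shift PGE2? Cremophor and Pluronic total 0.45 mg/mL, which makes me think about membrane stress or cell loss. Much of that surfactant should be associated with droplets, however. The perfluoropolyether is inert, and Miglyol supplies medium-chain fatty acids rather than arachidonate. I wouldn't expect a carrier effect large enough to outweigh COX-2 inhibition, although drug-free emulsion wells with a viability reading would let you assign the reduction specifically to celecoxib.

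I'd expect the nanoemulsion wells to land well below medium plus LPS, roughly severalfold lower and towards the no-LPS baseline, without necessarily reaching it. DMSO should resemble medium plus LPS. Free celecoxib should also lower PGE2, with the nanoemulsion probably matching it or doing somewhat better because of its retained droplets.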